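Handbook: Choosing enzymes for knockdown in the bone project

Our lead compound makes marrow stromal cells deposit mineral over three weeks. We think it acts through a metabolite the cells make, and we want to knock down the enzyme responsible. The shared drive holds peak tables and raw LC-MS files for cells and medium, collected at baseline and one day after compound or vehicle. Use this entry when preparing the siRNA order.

1. Settle the metabolite first. Picking enzymes behind the largest cellular increases risks silencing pathways unrelated to mineralization.
2. Repeat a targeted profile alongside a related compound that engages the target but produces no mineral. This reveals incidental responses.
3. Discard medium ingredients and vehicle-shared changes, but retain significant shifts in either direction, because secretion can drain an active molecule from cells.
4. Rank by ANOVA with Tukey's test. Give priority to metabolites for which the lead differs from both controls and the relative resembles vehicle. This matters most, since it ties the change to mineralization. Put shared responses last.
5. Extract each candidate's mass and retention time from the raw medium data without a threshold, since dilution hides released molecules. Move rises up, and eliminate nothing for being absent.
6. Add the exact molecules at several doses, scoring mineral and viability. The ranking has little validation, and decreases often have other causes.
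7. For hits, trace labeled precursors and measure the biosynthetic enzyme before ordering siRNA. This separates production from depletion.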